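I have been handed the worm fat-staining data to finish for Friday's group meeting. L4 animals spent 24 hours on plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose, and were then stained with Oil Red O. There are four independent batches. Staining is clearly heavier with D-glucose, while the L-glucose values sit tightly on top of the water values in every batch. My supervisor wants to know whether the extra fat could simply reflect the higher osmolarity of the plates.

The standard move is to treat L-glucose as the osmotic control, and its weakness is that L-glucose can produce a glucose response of its own. That matters when both forms shift the readout. Osmolarity and shared sugar chemistry are then tangled together, and I would need equimolar sorbitol to tell them apart.

Here, though, L-glucose tracks water. Those worms received the same concentration of added solute and stored no extra fat, so I have no shared response to explain. The standard comparison holds for this readout, and I can use the data as they stand.

I will calculate a mean for each condition within each batch, then estimate D-glucose minus L-glucose with a confidence interval, treating batch as a block. I will also show L-glucose minus water with its interval, so that people can see how close the match is.

On Friday I will say that osmolarity is unlikely to explain the staining, and that the effect probably requires metabolism or stereospecific recognition of D-glucose. These plates cannot choose between those two, but they answer the question I was asked.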